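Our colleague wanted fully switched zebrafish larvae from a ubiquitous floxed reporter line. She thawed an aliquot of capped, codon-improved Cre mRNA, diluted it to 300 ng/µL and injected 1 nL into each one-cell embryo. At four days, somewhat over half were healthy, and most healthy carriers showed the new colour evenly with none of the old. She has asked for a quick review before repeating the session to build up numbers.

She can repeat it as it stands. A dose of a few hundred picograms is a concern when the needle holds TAT-Cre protein, which is never replenished and takes about 1 ng to convert most embryos fully. Her needle held mRNA, which the embryo translates repeatedly, and 300 pg is a suitable amount of the codon-improved form. There is no reason to raise it to the protein dose. She also scored correctly by requiring loss of the old colour. She should keep her usual sibling controls and inject enough eggs to cover similar losses.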